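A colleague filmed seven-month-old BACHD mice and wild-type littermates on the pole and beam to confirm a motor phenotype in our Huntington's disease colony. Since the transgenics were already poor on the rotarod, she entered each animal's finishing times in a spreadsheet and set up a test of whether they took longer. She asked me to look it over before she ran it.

Her test could miss the phenotype entirely, because impaired mice can finish first. BACHD mice can do so from 2 to 12 months, as can young N171-82Q mice, even with rotarod deficits. For this model and age, she should predict shorter times on both tasks. Laboratories disagree, however, so she should test two-sided and check the direction in her own colony. She should also count slides, falls and beam slips from the videos and report them beside the times. A quicker finish with more mistakes does not show better coordination.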